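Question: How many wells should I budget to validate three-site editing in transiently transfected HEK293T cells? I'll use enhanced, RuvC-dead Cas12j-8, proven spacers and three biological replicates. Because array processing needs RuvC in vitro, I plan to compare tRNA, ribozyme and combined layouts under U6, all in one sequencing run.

Best answer: Every arm of your comparison assumes that a test-tube requirement holds in cells. Cells sometimes get by without it, and a screen made up entirely of workarounds can't reveal that.

You would pick a winner among three elaborate layouts and miss the simplest. Although the evidence is slim and the mechanism unknown, this editor works about as well from a plain three-spacer array in HEK293T cells as from single guides, reportedly without needing a 3′ ribozyme.

Budget for six conditions: the bare repeat-spacer array, each of the three guides alone, their mixture, and a no-guide control. That makes 18 wells. Hold editor and total guide-plasmid DNA constant, using empty vector for the blank, and divide array editing by control editing at the same base. Schedule processing elements for a second round only if the array falls below the mixture by more than replicate variation.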